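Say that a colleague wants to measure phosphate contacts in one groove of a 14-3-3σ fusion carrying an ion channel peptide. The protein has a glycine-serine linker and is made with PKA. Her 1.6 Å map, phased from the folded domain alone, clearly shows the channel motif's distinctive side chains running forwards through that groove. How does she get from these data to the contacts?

Diffraction supplies amplitudes, while the model supplies phases. Her phasing model contains no peptide, so the peptide features in the map come from the crystal. Side-chain shapes identify residues, and their order gives the chain's direction.

A reversed linker could be mistaken for the motif when those shapes are blurred. Hers are resolved and follow the intended order, so both identity and direction are established.

She should therefore build the channel motif forwards, refine it normally, and measure the distances from the phosphate oxygens to their hydrogen-bonding partners in the pocket.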